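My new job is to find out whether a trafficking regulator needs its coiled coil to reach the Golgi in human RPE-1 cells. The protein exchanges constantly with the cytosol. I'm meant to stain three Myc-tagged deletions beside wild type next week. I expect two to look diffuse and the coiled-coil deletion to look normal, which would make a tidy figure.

Such pictures come from fixing, permeabilizing and staining, so they may misrepresent the living cell. A GBF1 truncation can look normal in Triton-treated HeLa cells with most of its targeting gone, even beside diffuse mutants. Processing can wipe out true targeting too. Since labs' findings differ, I'll check all three deletions live.

I need fluorescent fusions near endogenous levels, a free-tag baseline and a separate Golgi label. I'll divide background-subtracted Golgi fluorescence by the whole-cell total, and judge the coiled coil by how that live fraction compares with wild type.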